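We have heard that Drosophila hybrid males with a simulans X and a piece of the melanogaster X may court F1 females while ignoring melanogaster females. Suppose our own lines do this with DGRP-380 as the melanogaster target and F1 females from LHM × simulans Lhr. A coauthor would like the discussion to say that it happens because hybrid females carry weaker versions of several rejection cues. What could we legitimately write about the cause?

First separate the behavior from its explanation, by tracing what differs between the targets. Each score comes from one male meeting one female. Replacing a DGRP-380 female with this F1 changes both her species composition and the source of her melanogaster genes. The difference in courtship thus contains any effect of being hybrid plus any effect of strain.

If several partly redundant cues cause rejection, a male might tolerate their intermediate levels in an F1 while refusing a pure female. If LHM is simply more acceptable than DGRP-380, the same scores could follow. The data therefore cannot establish your coauthor's account.

Testing LHM females alongside both targets on the same days addresses strain. Appreciable courtship of LHM would justify using it in the screen. Continued rejection would weaken the strain explanation without identifying any cue, and would support comparing F1 with simulans females within each line.

For the design as it stands, write: "Some carriers courted F1 females while rejecting DGRP-380 females. Possible explanations include intermediate levels of partly redundant cues and the different melanogaster source strains."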